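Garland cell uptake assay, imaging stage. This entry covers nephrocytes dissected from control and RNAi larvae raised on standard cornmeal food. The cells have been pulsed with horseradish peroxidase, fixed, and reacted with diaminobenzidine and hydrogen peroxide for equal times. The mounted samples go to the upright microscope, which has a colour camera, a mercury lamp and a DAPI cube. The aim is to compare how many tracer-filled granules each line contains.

Photograph these slides directly in brightfield.

1. Leave the UV shutter closed. An equal exposure of about 10 seconds through the DAPI cube is useful for silver-fed larvae, whose inclusions can stay yellowish until UV browns them. These cells received peroxidase, and its diaminobenzidine product is already brown.
2. Set the camera on a stained control and keep those settings, so that the lines remain comparable.
3. Capture several focal planes, because granules lie at different depths.
4. Include cells given no peroxidase, since they reveal any background staining.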